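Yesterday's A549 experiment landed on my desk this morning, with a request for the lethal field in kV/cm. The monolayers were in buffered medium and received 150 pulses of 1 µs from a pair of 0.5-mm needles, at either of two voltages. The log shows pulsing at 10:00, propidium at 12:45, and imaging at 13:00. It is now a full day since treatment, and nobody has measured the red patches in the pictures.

Normally I would match the lesion edge to a simulated field, and the weakness is that the edge can move. By the next day, dead cells may have floated away and neighbors filled in, making the threshold look too high. But these pictures were taken at three hours, so my measuring them today changes nothing. Cathode bubbles are a concern from roughly 100 µs upward, far above these 1-µs pulses. The ordinary analysis stands.

My first task is a 1-V model of the needles, well, and liquid height, sampled 5 µm off the bottom. Next I need the distance from the anode's midpoint to the edge of each patch, taken square to the needle-to-needle line. The modeled field per volt at that distance, times the logged voltage, is my answer for this particular train.

Reports from other groups vary, so I want to see both voltage settings yield the same number before I send it. I will also check the rig for heating with thermochromic film and label the result as a monolayer value.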